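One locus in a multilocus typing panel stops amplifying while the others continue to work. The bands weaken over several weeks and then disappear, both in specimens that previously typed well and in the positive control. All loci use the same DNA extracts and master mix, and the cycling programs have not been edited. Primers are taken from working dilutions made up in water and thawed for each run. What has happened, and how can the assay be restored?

Most likely, one of that locus's working primers has degraded. Dilute primers in unbuffered water are vulnerable to repeated thawing and trace nucleases, and the other loci show that the shared reagents are sound.

1. Make fresh 10 µM dilutions of both primers from the concentrated stocks, or all four if the assay is nested. Run old and new side by side on the positive control, a previously good specimen and a blank. If the new ones work, discard the old.
2. If both sets fail, reorder the primers, since the stocks may also have deteriorated. Order straight away if time matters, as they are cheap.
3. If new primers fail too, try freshly extracted control DNA and fresh master mix, especially if this is your longest or least efficient amplicon, which would suffer first as either aged. Then try an annealing gradient on another cycler to check for temperature drift.

To prevent a recurrence, keep stocks at 100 µM in 10 mM Tris with 0.1 mM EDTA at pH 8. Make working dilutions in the same buffer and store them at −20 °C in dated aliquots sufficient for a few runs.

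Once the assay is restored, repeat any specimens that were negative at this locus since the bands began fading, as they may be false negatives.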